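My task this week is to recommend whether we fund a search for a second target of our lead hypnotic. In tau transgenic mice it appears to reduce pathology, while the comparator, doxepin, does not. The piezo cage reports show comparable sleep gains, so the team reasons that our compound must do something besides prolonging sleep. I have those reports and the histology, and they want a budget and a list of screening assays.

Fund an EEG/EMG comparison first, and make the target search conditional on it. That will head my memo, because the whole case for a second target rests on equal sleep. Piezo can score a calm, sedated, wakeful mouse as sleeping, especially under doxepin. Our compound might simply be the better hypnotic, and we could spend a year seeking a target that does not exist. More piezo cages would only measure the same bias more precisely.

I need paired EEG/EMG and piezo recordings under vehicle and both drugs, dosed as in the tau experiment. For each treatment and lighting phase, piezo minus EEG sleep gives me the bias. Subtracting each drug's excess bias over vehicle from its piezo gain gives the real gain. I can't borrow a correction, since the evidence is thin and may not transfer between models or doses.

If confidence intervals for the between-drug differences in EEG total and NREM sleep exclude a substantial part of the gain, I can argue that duration alone is insufficient. Even then, I should consider sleep depth before assuming another target.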